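Seeing two purified synaptic proteins leave a sizing column separately, one might decide that they cannot assemble. Yet gephyrin trimers and a shortened collybistin do form a stable complex when brain lipids are added, probably because these encourage a contact between gephyrin molecules. A minimal mixture can omit what makes an interaction strong.

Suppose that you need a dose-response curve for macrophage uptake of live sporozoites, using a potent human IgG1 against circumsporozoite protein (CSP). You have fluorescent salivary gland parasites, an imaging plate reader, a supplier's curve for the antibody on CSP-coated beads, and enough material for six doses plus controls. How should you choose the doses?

The only available guide comes from antigen outside its native setting. The beads resemble gephyrin in plain buffer, while the parasite's ordered surface probably supplies the help. Following the supplier's curve could put all six doses on the plateau. There is no single additive to restore here, so calibrate on the parasite itself.

With neutrophils, antibodies whose bead activity fades below 100 ng/mL can give robust sporozoite uptake at 5 ng/mL. Treat the same shift in macrophages as a suspicion to be tested.

1. Put the top dose near the point where bead activity disappears, and dilute over three to four logs, for example fivefold from 125 to 0.04 ng/mL.
2. Use 10,000 sporozoites per well in a fixed volume, and include no-antibody wells.
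3. Shift lower if uptake is uniformly high. If it is still rising at the top, extend upwards while checking parasite viability.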